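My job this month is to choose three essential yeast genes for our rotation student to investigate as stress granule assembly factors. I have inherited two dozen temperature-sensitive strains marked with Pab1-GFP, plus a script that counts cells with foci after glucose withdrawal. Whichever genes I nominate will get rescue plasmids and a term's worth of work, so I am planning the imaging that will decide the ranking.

Ordinarily I would give everything an hour at 37°C, but that treatment can block granules even in normal yeast, burying good candidates among uniformly low scores. My shortlist needs a control that still responds. I will therefore allow just 10 minutes in medium preheated to 37°C before a 10-minute starvation, and rank strains by how much more induction they lose on warming than wild type does. Support for this schedule is slim, so wild type gets a rehearsal first. A feeble response means less heat, with starvation unchanged. Apparent negatives get another chance after 60 minutes at 33°C.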